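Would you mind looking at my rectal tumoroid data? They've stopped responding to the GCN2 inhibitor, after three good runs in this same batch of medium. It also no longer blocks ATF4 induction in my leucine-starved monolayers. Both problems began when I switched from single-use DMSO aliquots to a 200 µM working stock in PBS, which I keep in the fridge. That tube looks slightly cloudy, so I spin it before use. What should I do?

Your inhibitor has almost certainly precipitated in the PBS, and spinning removes it from what you add. That fits the cloudiness, the timing and the loss of ATF4 inhibition in the monolayers. Degradation or sticking to the tube could contribute, but the fix is the same.

- Discard the PBS stock, since warming it won't give you a trustworthy concentration.
- Return to single-use aliquots in anhydrous DMSO at minus 20 or minus 80, checking that each is clear after thawing.
- Make serial dilutions in DMSO, then dilute 1:1,000 into warm medium just before dosing and mix immediately. Match DMSO in the controls and check the top dose for crystals under the microscope.

Before using more tumoroids, starve monolayers of leucine for four to six hours with vehicle or a fresh aliquot at your previously effective dose, alongside a fed control. If ATF4 induction is blocked again, repeat the tumoroid experiment. If it isn't, make a new DMSO stock from fresh powder.

Exclude all runs dosed from the PBS tube and record why, because the actual dose is unknown. Your three earlier runs still stand, and nothing here suggests that the tumoroids have become resistant.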